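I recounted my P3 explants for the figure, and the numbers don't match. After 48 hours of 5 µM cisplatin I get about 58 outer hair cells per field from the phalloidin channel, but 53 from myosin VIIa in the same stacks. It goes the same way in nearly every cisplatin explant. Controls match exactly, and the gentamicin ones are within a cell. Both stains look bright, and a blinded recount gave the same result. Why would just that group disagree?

Most likely, cisplatin is decapitating some hair cells: the cuticular plate and bundle stay at the surface with no body beneath, so phalloidin overestimates survival. Gentamicin does this less often, and a blinded recount just counts the same remnants. Inspect ten mismatched positions in single planes and orthogonal views, with a nuclear stain if available, since projections can put a bundle over a neighbor's body.

1. A bundle above a fragmented or absent nucleus is a remnant, so score it as lost.
2. A bundle above an intact nucleus with faint myosin suggests an injured cell. Tally these separately, and try parvalbumin to confirm identity.
3. Actin without a bundle may be a supporting cell scar, so exclude it.
4. A body displaced below the stack needs deeper imaging.

For the figure, count bundles attached to a myosin VIIa positive body as intact survivors in every group. Report orphaned bundles separately, and likewise bodies without bundles, which may be damaged but alive.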